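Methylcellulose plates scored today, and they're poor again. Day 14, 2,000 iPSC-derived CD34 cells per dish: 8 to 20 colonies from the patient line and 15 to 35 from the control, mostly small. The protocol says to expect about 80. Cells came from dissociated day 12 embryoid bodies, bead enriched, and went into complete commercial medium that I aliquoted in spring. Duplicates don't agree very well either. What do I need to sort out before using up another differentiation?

With the control low too, I'd suspect the medium or handling first.

1. Test the medium. Plate 500 cord blood CD34 cells per dish in old and fresh batches. If only yours fails, replace it. Thaw at 4°C and shake thoroughly before aliquoting.
2. Tighten plating, which probably explains the duplicates. Vortex 0.3 mL of cells into 3 mL, let bubbles rise, and dispense 1.1 mL through a blunt 16-gauge needle. Incubate beside open water dishes.
3. If cord blood grows in both, suspect your cells. Shorten dissociation and check viability and purity after enrichment, aiming above 80%.
4. Stain for CD43 and CD45, since CD34 beads also capture endothelium. If few are positive, compare days 10, 12 and 14 next time.

Plate 2,000 and 10,000 cells next run as insurance.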